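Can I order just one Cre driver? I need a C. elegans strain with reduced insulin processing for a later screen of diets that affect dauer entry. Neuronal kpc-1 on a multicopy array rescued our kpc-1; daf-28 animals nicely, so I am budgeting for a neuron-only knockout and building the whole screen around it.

Your choice rests on one overexpressing tissue, and KPC-1 is also made in intestine. Convertases sometimes rescue dauer defects even from tissues without detectable substrate, perhaps by being secreted, so gut might have looked just as convincing. Your neuronal knockout could then have little effect. This is thinly documented, and other labs find strictly neuronal rescue for other traits, so check before committing. Compare neuronal, gut and muscle rescue against siblings lacking the arrays. Order both neuronal and gut Cre drivers, and build the screen on a deletion that actually increases dauers in daf-28 animals.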